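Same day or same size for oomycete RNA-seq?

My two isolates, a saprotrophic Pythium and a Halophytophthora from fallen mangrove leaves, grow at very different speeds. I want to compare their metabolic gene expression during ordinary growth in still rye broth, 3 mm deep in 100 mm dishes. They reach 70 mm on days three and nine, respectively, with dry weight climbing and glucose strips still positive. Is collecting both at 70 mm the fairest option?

Match them by the free amino acids left in the broth. Your target gives (70/100)² = 49% coverage, which is probably too late, since half can disappear by 20% coverage. Weight keeps climbing after they are gone, and glucose strips say nothing about nitrogen. Nor will starvation cancel out, because species react to it differently.

Using one broth batch at your current depth, pilot both isolates from roughly 10% to 80% coverage. Remove hyphae by filtration, precipitate protein, and measure amino acids and ammonium on an analyzer. Ninhydrin against glycine also works, though ammonium adds to its signal. Divide each reading by that of uninoculated broth.

Choose a size for each isolate that leaves about half or more, trying 45 mm first. Watch the Pythium closely, as it could overshoot within a day, and pool mats for yield.

Freeze and test broth from every final dish. Set your acceptance range beforehand; 40–70% remaining is sensible, though unvalidated. Sequence only those that pass, confirm that the isolates' residual concentrations agree, and publish those values.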